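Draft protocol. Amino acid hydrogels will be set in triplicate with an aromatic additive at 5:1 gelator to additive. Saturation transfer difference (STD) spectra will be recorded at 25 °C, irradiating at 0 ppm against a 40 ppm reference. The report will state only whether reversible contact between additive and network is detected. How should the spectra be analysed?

Comments. A host assembled from solution can absorb a guest into its structure, so its signals needn't follow competition rules. This additive might enter and stiffen the fibres while lowering gelator STD, probably by slowing release. Claims about displacement would need dissolved concentrations and solid-state NMR.

Your report, however, concerns contact alone. An additive that receives saturation has touched the network and returned to solution, whether from its surface or from within it. The standard analysis suffices.

1. Calculate (I₀ − Isat)/I₀ for the additive peaks.
2. Check the usual additive-only blank for direct saturation.
3. Report reproducible STD above the blank as contact, and otherwise report "not detected".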